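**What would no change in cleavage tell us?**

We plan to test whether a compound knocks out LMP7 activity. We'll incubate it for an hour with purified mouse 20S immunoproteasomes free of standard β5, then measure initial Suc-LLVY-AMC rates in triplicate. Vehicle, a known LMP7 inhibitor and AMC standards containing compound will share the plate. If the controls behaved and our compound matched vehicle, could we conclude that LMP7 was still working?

**Best answer**

An unchanged total can conceal the loss of one contributor, provided that a substitute is available. That matters in macrophages lacking LMP7, which build their cores with β5 and may cleave this peptide normally. PA28 loss can escape the assay too. Reports are mixed, so work on cells needs blots for both, checked with knockout controls.

Such replacement requires a supply of β5 and the assembly of new cores. Your tube offers neither. An inactivated LMP7 subunit would stay where it is, and its contribution would disappear, as the known inhibitor should demonstrate.

So yes, read the result in the ordinary way. Report that the compound produces no detectable LMP7 inhibition at that concentration and incubation time.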